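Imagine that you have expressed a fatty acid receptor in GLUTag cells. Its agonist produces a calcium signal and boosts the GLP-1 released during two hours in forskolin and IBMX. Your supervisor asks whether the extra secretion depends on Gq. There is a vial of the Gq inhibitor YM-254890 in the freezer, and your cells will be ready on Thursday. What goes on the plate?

In GLUTag cells, YM-254890 lowers forskolin/IBMX-evoked secretion all by itself, even at 100 nM. We do not know why, but consider the arithmetic. If your agonist doubles release and YM halves everything, you land back at the stimulus-only level. You would announce complete blockade of a perfectly intact effect.

So change the stimulus. Use 300 nM of the phorbol ester PMA, which activates protein kinase C downstream of Gq and evokes secretion that YM spares.

Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes the agonist's calcium signal, starting around 100 nM. Plate basal, PMA and PMA-plus-agonist wells, with and without YM, using both receptor-expressing and control cells.

First confirm that YM leaves the PMA response alone and that your boost is still visible. If the boost has vanished, try 50 mM KCl, though it is less well tested. Then, within each pretreatment, compute 100 × (PMA plus agonist / PMA alone − 1). If YM shrinks that percentage across independent experiments, you have evidence for Gq.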